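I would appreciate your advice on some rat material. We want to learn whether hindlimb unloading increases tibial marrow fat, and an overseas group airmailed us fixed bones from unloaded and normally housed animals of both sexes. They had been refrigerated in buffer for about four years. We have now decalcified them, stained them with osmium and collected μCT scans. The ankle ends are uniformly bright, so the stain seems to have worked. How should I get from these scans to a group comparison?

Your comparison depends most on whether the marrow is still inside each bone. Tibiae with this history can rupture through the proximal cortex and lose enough fat to hide a strong effect. The distal end keeps its signal, so those bright ankles cannot vouch for the rest. Percentages offer no protection, because the vacated cavity stays in the denominator.

The evidence is limited, comes from mice and does not separate storage from flight. Steps 4 and 5 will show whether your rats are affected.

1. Obtain each specimen's storage time, transport history and processing batch.
2. Before drawing contours, have someone unaware of the groups scroll through every stack with contrast set for the faint cortex. They should label each bone intact or ruptured, looking especially for a split proximal wall with marrow missing or spilling out. Neither thin vascular channels nor sparse stain alone qualifies.
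3. Outline the cavity from the growth plate to the tibia-fibula junction as proximal, and the remainder below as distal. Apply a single osmium threshold. Calculate fat volume as voxel count × voxel volume, and percentage as 100 × fat volume / marrow volume.
4. Count ruptures by loading group, sex and handling. An imbalance could manufacture a difference or erase one.
5. Within each sex and loading group, compare ruptured with intact bones by region. Marrow loss should depress proximal and total values while leaving distal values alike.
6. Base the main proximal and total results on intact bones alone. Include distal measurements from ruptured bones when that region is sound and step 5 shows agreement. Give sample sizes by region and plot ruptured specimens separately.
7. If any group lacks intact bones, present its proximal and total values as lower bounds. A non-significant result would not rule out an unloading effect.
8. Ask whether the opposite tibiae were frozen unfixed. If so, qPCR for Adipoq and Fabp4 provides an independent check, although expression need not match fat volume closely.

For future collections, ask your partners to process promptly and scan before dispatch.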